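A marker earns its reputation in a few settings. Elsewhere it may pick out things that nobody examined, and these swell the count.

A GAD65-EGFP mouse line makes inhibitory neurons glow green in the cortex. In the basolateral amygdala, another brain region, it also lights up many apparently excitatory neurons, for unknown reasons. Counting green cells there exaggerates the inhibitory population.

A pink centre normally shows that a root nodule houses symbiotic bacteria. Chickpeas given the hormone cytokinin, however, can grow uninfected swellings that also turn pink, so colour exaggerates infection. In both cases a real signal has stopped being exclusive.

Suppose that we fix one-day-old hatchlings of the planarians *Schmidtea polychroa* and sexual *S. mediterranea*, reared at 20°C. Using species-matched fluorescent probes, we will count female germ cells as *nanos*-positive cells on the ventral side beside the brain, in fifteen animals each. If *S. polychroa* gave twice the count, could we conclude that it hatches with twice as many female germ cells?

Here too one label decides identity in unfamiliar territory, so anything sharing it will be counted.

| Marker | Intended target | New setting | Also selected |
|---|---|---|---|
| Green glow | Inhibitory neurons | Amygdala | Apparently excitatory neurons |
| Pink centre | Infected nodules | Hormone treatment | Uninfected swellings |
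| *nanos* | Germ cells | Hatchling head | Probably somatic cells |

The difference could therefore lie wholly outside the germ line. In newly hatched *S. mediterranea*, about 60% of these *nanos*-positive cells lack *piwi-1*, a marker of germ cells and stem cells. They are probably somatic, and inflate female counts roughly 2.5-fold, although male counts are unaffected. In *S. polychroa* this is only a suspicion, so the errors cannot be assumed to cancel.

Label *nanos*, *piwi-1* and nuclei in both species. Compare the number of cells per animal with both signals around one nucleus in a single confocal section. Do not substitute the germ cell marker *klf4l*, which labels only about 56% of female germ cells in *S. mediterranea* hatchlings.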